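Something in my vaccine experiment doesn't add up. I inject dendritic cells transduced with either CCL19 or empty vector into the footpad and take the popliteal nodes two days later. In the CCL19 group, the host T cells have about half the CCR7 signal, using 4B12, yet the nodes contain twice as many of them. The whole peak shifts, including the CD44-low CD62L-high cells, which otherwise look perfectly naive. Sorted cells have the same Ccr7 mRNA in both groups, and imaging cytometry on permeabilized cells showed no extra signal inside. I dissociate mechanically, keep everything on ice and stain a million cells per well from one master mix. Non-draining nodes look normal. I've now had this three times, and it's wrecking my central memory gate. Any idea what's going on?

Most likely, bound CCL19 is masking CCR7 from 4B12, so the signal that recruits or retains your T cells also makes them look CCR7-low. A local shift of the whole peak with unchanged mRNA fits ligand exposure much better than differentiation. There are three possibilities:

1. Masking in the node is my first bet, since you see no internal pool and ice preserves occupancy. It isn't consistent between labs, so check it. Incubate non-draining node cells with or without about 1 µg/mL CCL19 for 30 minutes strictly on ice, wash and stain cold. A drop supports masking.

2. CCR7 may also have been internalized and partly lost. CCL19 drives internalization efficiently, and your imaging could miss degraded receptor or an epitope damaged by fixation.

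3. The exposure may happen during dissociation, as CCL19 is released from the tissue. Add labeled or congenic control cells before mashing each node. If they dim only with CCL19 nodes, use a larger volume and wash immediately.

Next run, split every mouse's cells into acid-washed and mock-washed aliquots, each with a fluorescence-minus-one control. Strip bound ligand in ice-cold 0.2 M acetic acid with 0.5 M NaCl, neutralize immediately with excess cold buffered medium, wash twice and stain cold with a viability dye. Pilot 15 to 60 seconds, choosing the shortest exposure that restores CCL19-loaded cells while preserving viability, lineage markers and CCR7 on unloaded cells.

Compare background-subtracted medians within matched subsets, and report both washed and mock values. If the CCL19 group rises to match washed controls, masking is the likely explanation. If controls fall instead, suspect acid damage. A remaining gap favors surface loss.

Staining at 37°C for 30 minutes generally brightens 4B12, and resting both groups in chemokine-free medium at 37°C for one to two hours should narrow the gap. Keep these as fallbacks, because warming allows both ligand release and recycling, blurring masking with internalization.

Meanwhile, gate central memory cells as CD44-high CD62L-high, which is standard in mice and should rescue your three existing experiments. Stain those markers on unrested cells, since CD62L sheds with warming. For CD8 cells, adding CD49d helps separate out virtual memory cells, which are CD49d-low. Report CCR7 intensity separately.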